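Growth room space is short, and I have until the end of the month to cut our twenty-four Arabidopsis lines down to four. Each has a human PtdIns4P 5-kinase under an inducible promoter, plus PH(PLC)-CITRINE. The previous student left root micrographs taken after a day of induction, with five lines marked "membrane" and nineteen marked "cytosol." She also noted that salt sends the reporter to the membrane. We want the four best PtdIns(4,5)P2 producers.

The usual move is to pick from the five marked "membrane," but that could throw away our best plants. This reporter can miss essentially the entire kinase-driven rise in root PtdIns(4,5)P2, for reasons nobody has resolved. Its salt response does not prove that it sees the kinase's product. Brefeldin A might expose weak recruitment, but it disturbs trafficking and phosphatase localization, so it cannot rescue the screen.

All twenty-four therefore go into a lipid assay with the parent. For each, I need triplicate induced and mock samples of three seedlings, around six days old. I will feed each sample 10 µCi of ³²P-orthophosphate for about 20 hours, extract, and phosphorimage the thin-layer plates.

My spreadsheet will hold PtdInsP2/total labeled phospholipid, PtdInsP/total and PtdInsP2/PtdInsP, each converted to an induced/mock fold change. Among lines with parent-like mock values, I will keep the four whose PtdInsP2 and ratio climb furthest and most consistently beyond the parent's.

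Later I can introduce a red PH(FAPP1) sensor and look for its release from the plasma membrane as supporting evidence.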